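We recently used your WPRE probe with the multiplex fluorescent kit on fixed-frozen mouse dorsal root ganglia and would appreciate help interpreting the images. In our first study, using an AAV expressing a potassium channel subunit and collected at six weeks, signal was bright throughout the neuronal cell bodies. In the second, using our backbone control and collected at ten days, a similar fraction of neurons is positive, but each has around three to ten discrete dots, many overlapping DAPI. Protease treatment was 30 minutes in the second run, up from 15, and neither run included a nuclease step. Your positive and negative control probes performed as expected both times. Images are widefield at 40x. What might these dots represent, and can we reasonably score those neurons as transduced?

The dots most likely represent AAV genomes, control transcripts or both, so they fit successful delivery but do not yet establish expression. A WPRE probe can bind complementary vector DNA, and a few nuclear puncta fit that pattern, especially at ten days, when single-stranded genomes may persist. Longer protease treatment may also have improved nuclear access.

RNA could look just the same. Expression is still rising, and a transcript without an open reading frame tends to give weak puncta where a coding one fills the cell, probably through nuclear retention or faster decay. Check your map, since this applies only if the backbone encodes no protein. Your controls argue against general RNA loss or background, but cannot distinguish DNA from RNA.

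We suggest one run on adjacent sections:

1. Process both studies together with 15 minutes of protease, and include an uninjected ganglion with the WPRE probe to set a background threshold that still captures isolated dots.
2. Before hybridization, treat separate slides with RNase-free DNase I, DNase-free RNase A or buffer alone. About 30 minutes at 37°C is a reasonable starting point. Keep RNase away from shared dishes.
3. Include the housekeeping probe, which should survive DNase and disappear with RNase. WPRE dots that survive RNase and fall with DNase indicate DNA, while the reverse indicates RNA. Partial loss with each suggests a mixture.
4. Collect confocal stacks with a neuronal marker, because widefield overlap with DAPI does not establish nuclear location, and satellite glial nuclei sit very close to neurons. Check an unused channel for autofluorescent granules.

If digestion is ambiguous, a sense probe or one against an untranscribed promoter region can detect vector DNA independently. RT-qPCR on DNase-treated RNA, with no-RT controls, can confirm transcription.

For now, report these cells as "WPRE probe-positive neurons." Confirmed nuclear DNA supports delivery, while RNase-sensitive signal supports transduction with expression. The similar positive fractions are encouraging, but to compare the vectors directly, collect both at six weeks and use identical pretreatment, including DNase. Even then, a noncoding control may stay dim and punctate, so judge delivery by the distribution of positive neurons and by tissue vector DNA, and do not raise its dose to match brightness.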